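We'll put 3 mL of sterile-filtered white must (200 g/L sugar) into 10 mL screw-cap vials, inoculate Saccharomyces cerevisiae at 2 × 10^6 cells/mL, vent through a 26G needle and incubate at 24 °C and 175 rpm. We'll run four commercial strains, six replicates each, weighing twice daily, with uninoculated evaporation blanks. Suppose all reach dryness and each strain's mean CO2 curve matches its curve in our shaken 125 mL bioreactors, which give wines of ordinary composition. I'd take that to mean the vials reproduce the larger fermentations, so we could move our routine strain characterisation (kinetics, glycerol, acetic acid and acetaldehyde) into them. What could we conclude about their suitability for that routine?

Weight loss gives me CO2 plus evaporation. Each vial holds 0.6 g of sugar, so I expect about 0.29 g of CO2, which is easy to weigh, and the blanks cover background evaporation. Matching curves would therefore mean matching rates of sugar conversion.

Could the wines still differ? An extra 0.3 g/L of acetic acid or 100 mg/L of acetaldehyde accounts for well under 1% of the sugar, and 2 g/L of glycerol for about 1%. Those are important differences between strains, yet the curves would barely move.

So I need to know whether anything about the vials would cause such shifts. Acetaldehyde is volatile, but CO2 output per millilitre is the same at both scales, so stripping should be broadly similar. Oxygen is harder to dismiss. Seven millilitres of air holds about 2 mg, or over 600 mg per litre of must, above a shallow, shaken liquid. CO2 will flush out much of that, but the yeast has access to it first. Outflow then protects the vial during vigorous fermentation, but near dryness air can diffuse back through the needle, and with twice-daily weighing, finished vials could sit shaking for hours.

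That exposure could raise acetaldehyde through ethanol oxidation and shift acetic acid and glycerol, though findings in small shaken vials vary from lab to lab. Late exposure in particular would leave the curves almost untouched. The ordinary composition of the bioreactor wines tells me nothing about this, and all six replicates would share the bias.

I would conclude that the vials reproduce kinetics for these four strains in this must, while their suitability for the metabolites remains untested, with acetaldehyde most at risk. I'd move the kinetics over, but keep metabolite characterisation in the bioreactors until all three compounds, sampled promptly at dryness in both formats, agree in concentration and strain ranking.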